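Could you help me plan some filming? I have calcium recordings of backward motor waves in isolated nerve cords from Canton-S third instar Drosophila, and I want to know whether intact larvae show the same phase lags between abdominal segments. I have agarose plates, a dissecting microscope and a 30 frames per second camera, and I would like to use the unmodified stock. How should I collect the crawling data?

Tie one filament teased from dental floss around each larva's thorax, and leave it on while filming. Free larvae rarely make more than two backward waves in a row, and a poke acts only briefly, but lasting constriction induces bouts of about 3–10. Place the loop ahead of the first abdominal denticle band, indenting the body without cutting it. Tightness is not standardized, so practice on spare animals. Analyze straight bouts of at least three waves, and call the behavior constriction-induced backward crawling. Expect abdominal phase lags resembling those in your isolated cords.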